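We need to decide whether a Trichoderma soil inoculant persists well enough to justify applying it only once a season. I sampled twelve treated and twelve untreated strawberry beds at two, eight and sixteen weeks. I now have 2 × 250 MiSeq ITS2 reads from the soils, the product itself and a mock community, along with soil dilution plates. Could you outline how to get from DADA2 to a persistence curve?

Your curve depends on Trichoderma reads surviving processing, so give them sliding-window trimming ahead of the DADA2 filter. Forward ITS2 reads from this genus can deteriorate sharply near base 125. Left on, the poor ends cause rejection at filtering or merging, and a thriving inoculant can look extinct. A more generous maxEE leaves the merging problem in place.

First, clip primers and read-through and examine both quality profiles for every library. The product should reveal any collapse most clearly, whereas soils with little Trichoderma may look normal.

Next, run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on everything, including untreated beds. It cuts at the first five-base stretch averaging under Q20. Pass the intact pairs to filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn error rates from those reads, then denoise, merge and classify, allowing variable lengths throughout.

Then audit the result. Express retention at every stage as a fraction of raw pairs, and investigate large losses, especially in treated beds. Process the data again without the window and calculate log2(trimmed relative abundance / untrimmed relative abundance) by genus and sample. Note separately any genera seen only after trimming. Inspect counts too, since recovered Trichoderma will dilute the resident fungi.

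If long amplicons vanish, their mates may no longer sum to the amplicon length plus the 12-base overlap. Try milder trimming, concatenation or a forward-only analysis.

These settings have had limited testing and the collapse is unexplained, so confirm recovery against the product, your plates and the mock, which should include Trichoderma. Expect only approximate agreement from a mock pooled by DNA mass, given differences in genome size and ITS copies.

Finally, plot Trichoderma's share over time in both groups, and model treatment, week and their interaction with bed as a random effect. ITS2 may not separate your strain from native relatives, and DNA can outlast living cells, so weigh the untreated beds and plates before settling on one application.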